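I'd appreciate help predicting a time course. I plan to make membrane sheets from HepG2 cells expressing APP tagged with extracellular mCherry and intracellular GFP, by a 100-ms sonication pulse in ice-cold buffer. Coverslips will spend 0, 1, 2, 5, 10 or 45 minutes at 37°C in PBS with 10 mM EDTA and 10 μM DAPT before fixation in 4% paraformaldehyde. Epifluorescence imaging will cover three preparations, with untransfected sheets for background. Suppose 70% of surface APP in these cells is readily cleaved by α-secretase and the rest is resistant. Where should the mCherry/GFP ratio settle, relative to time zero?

Let's start with what moves the ratio. Cleavage releases mCherry, while DAPT blocks γ-secretase and keeps the GFP-bearing stub in the membrane. If all the susceptible APP were cut and its ectodomain washed away, we'd approach 0.30 of the starting value.

That requires an active enzyme, so we need to look at the buffer. The α-secretases, chiefly ADAM10 and ADAM17, are zinc metalloproteases, and we're incubating them in 10 mM EDTA with no added metal. To get near 0.30, they would have to stay active long enough to cut almost all the available substrate. But millimolar EDTA is a standard way to inhibit these enzymes, and here it is present throughout the warm incubation. We might get a little cleavage before the zinc is removed, but little after that.

We should therefore expect the ratio to stay near 1.0 through 45 minutes, perhaps with a small early dip. That flat line would say nothing about the resistant fraction. To see shedding, we should use EDTA-free culture medium or a physiological buffer with divalent cations, keep the DAPT, and add a parallel batimastat control. The ratio could then fall towards 0.30, provided cleavage finishes within 45 minutes.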